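Indirect tests carry hidden conditions, and real positives that break those conditions disappear. Chemists identify heparin fragments lacking a particular sulfate by whether an enzyme will trim them. Many eligible fragments go untrimmed, some probably because the enzyme favors a sulfate on the next sugar along, and they are credited with a group they do not have.

Drug screeners may judge the killing of Theileria parasites by whether the white cells housing them stop dividing. Some compounds deplete the parasite while division continues, perhaps because enough parasites remain. The mechanisms differ, but both tests ask for more than the investigator wants to know.

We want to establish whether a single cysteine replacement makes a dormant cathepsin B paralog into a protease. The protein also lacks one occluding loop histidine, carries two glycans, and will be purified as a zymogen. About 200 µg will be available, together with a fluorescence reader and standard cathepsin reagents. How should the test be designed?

The standard reagents bring a hidden condition too: the protein must bind them as ordinary cathepsins do. E-64 and the probe DCG-04 resemble the selective trimming enzyme, and expecting every active paralog to respond resembles expecting every drug to halt the host. With other substitutions present, rescue could be missed.

A restored paralog can in fact cleave substrates yet resist E-64, fail to label and rapidly break itself down. Evidence is confined to one paralog, and structural explanations remain inferences.

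Build the test around the inactive parent, prepared in parallel. Find the activation peak with immobilized pepsin at pH 4 and room temperature, looking especially within five minutes. Quench with 10 µM pepstatin A, remove the beads, and immediately assay 70 nM enzyme on 25 µM Z-Phe-Arg-AMC. Require repeatable cleavage that tracks processing and concentration, with the surviving parent and mock activation at baseline. Do not require normal inhibitor sensitivity.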